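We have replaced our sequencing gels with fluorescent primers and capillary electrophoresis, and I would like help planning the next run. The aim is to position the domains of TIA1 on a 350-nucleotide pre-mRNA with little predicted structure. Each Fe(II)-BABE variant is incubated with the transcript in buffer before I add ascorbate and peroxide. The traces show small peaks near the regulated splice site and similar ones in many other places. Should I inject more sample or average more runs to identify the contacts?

Change the binding reaction first. TIA1 tolerates varied sequences, so many of those peaks may be real cuts from weak sites on bare RNA. Larger injections and averaging would preserve them. Dilute nuclear extract can improve contrast despite scavenging radicals, probably because its proteins compete for those sites.

1. Heat and snap cool the transcript. Use 0.1 µM in 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂.
2. Supply 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate.
3. Test conjugate at 0.9 and 1.2 µM, even if less saturates purified RNA.
4. Hold at 30°C for 30–45 minutes and chill. Give it 10 minutes on ice with fresh 5 mM ascorbic acid and 0.025% H₂O₂, then quench and extend.
5. Scale traces to invariant peaks. Divide peak areas by those from mock-conjugated cysteine-free TIA1 in the same extract. Ratios of at least 2 are strong, and ratios of 1.2–2 need repeating.

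The size of the benefit is unknown, so run an extract-free series alongside and keep whichever reproducibly gives higher ratios.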